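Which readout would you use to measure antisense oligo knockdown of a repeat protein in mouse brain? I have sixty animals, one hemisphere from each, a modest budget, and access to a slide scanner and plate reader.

I would use a sandwich ELISA on brain homogenate. It suits sixty animals, averages out uneven oligo distribution and measures protein more linearly than staining. Assuming the tissue is still unfixed, I would run it this way:

- Take the same region from every animal, or powder the whole frozen hemisphere, and homogenise at 10% weight per volume in RIPA with protease inhibitors. Set some tissue aside first for RT-qPCR.
- Keep the pellet and extract it in 2% SDS or 7 M urea, because aggregated protein often falls more slowly than soluble protein. Dilute these extracts to a level the assay tolerates.
- Pilot with a few untreated and non-transgenic samples to check background, dilution linearity and spike recovery. For a pure repeat, one antibody can often serve for both capture and detection.
- Load equal total protein in duplicate, which takes about two plates per fraction. Spread the groups across plates, include a pooled reference on each and express results relative to animals given control oligo.

If there is no workable antibody pair, a dot blot is the cheapest substitute. If the signal is too low, pay a core to run MSD. Choose the slide scanner if the hemispheres are already fixed or you need to know which regions responded, and measure percent positive area on four to six matched sections, scored blind. First check that untreated animals stain above non-transgenic background, since long poly(PR) expressed from an endogenous promoter can be measurable in denatured lysate yet invisible in sections with either tag or repeat antibodies.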